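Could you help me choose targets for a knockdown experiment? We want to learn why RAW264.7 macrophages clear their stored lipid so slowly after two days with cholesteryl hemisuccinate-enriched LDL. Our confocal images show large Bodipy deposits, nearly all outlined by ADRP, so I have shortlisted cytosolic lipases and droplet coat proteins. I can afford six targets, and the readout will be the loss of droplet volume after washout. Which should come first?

Hold the order until you know where the lipid is. After this loading, ADRP can outline deposits that appear to be endolysosomal. Cytosolic lipases cannot reach lipid inside that compartment, so all six knockdowns could miss the cause.

Repeat the loading in serum, monitor viability, and include native LDL as a baseline and acetylated LDL as a droplet control. Stain Bodipy, ADRP and LAMP-2 together, then trace intensity across the outlined deposits in single slices. LAMP-2 peaks on both sides of the lipid identify an endolysosome whatever ADRP shows. Set the cutoff so that control droplets score negative.

Accept only ADRP-positive structures without LAMP-2 rings as droplets. Express each class as a fraction of the cell's Bodipy volume, keeping double-positive and unresolved objects separate. Confirm with electron microscopy, looking for a limiting bilayer.

If endolysosomes dominate, redirect your shortlist toward lysosomal hydrolysis and export. If droplets dominate, keep it. The evidence for misleading rings is narrow and results vary among labs, so let this pilot decide.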